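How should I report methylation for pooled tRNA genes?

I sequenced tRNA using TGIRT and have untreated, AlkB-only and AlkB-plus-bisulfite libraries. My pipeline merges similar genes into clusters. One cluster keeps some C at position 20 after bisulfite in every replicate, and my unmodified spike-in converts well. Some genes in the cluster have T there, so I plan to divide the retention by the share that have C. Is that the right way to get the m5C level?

Best answer: Don't divide yet, because those T genes can create the signal. A modified U20, probably acp3U, survives AlkB and is often read as C after TGIRT. Replicates and unmodified spike-ins won't reveal this.

Assign reads to genes using differences outside position 20. In your AlkB-only library, measure f, the share of transcripts encoding C, and e, the rate at which the others read as C. Expect retention of about (1−f)·e without any methylation. Call m5C only if you clearly exceed that, or if reads assigned to C genes retain C. Otherwise, dividing just enlarges an artefact.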